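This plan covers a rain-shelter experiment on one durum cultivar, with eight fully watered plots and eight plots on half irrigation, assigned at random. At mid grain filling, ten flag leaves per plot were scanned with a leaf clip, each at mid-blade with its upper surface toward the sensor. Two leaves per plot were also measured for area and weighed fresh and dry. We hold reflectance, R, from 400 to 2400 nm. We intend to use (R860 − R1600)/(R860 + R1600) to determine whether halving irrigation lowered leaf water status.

This index can mislead when scans mix leaf faces, or when groups are measured on different faces. A wheat flag leaf's underside returns more near-infrared light and less near 1600 nm, probably for structural or compositional reasons. It therefore scores wetter, although the strong water bands favour the top. Such data call for testing each index for a face effect, or for water thickness fitted with the PROSPECT leaf model.

Here every scan was taken on the upper surface. A difference between faces cannot enter the treatment comparison, and the index is well suited to detecting water regime on a fixed face. The standard analysis will therefore be used.

1. We will calculate the index for each leaf and average it within plots.
2. We will compare the two sets of eight plot means with Welch's t-test, reporting the difference and its 95% confidence interval.
3. We will plot the index against (fresh mass − dry mass)/area for the weighed leaves.

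A lower index under half irrigation, supported by the weights, will be read as reduced leaf water.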